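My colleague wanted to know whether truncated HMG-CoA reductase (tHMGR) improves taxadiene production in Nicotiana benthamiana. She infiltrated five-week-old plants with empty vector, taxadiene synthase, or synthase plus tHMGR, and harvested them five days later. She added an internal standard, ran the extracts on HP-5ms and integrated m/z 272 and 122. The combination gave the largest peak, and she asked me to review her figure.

Integrating those ions against an empty-vector control is customary, but it can count something else as product. HMGR, especially when truncated, increases a native compound that almost coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Her entire gain could be that compound, and none of her controls would show it.

She should infiltrate tHMGR without the synthase, collect full scans, and check the peak's early side for m/z 218, 203, 175 and 147. If those appear, she must resolve the two compounds and show that taxadiene itself grows before claiming an improvement.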